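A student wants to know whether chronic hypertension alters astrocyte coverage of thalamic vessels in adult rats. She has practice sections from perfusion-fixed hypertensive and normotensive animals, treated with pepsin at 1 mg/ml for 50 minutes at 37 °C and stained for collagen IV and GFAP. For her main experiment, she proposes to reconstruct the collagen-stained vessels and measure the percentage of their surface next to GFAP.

Question 1. In which direction is her estimate likely to err, and why?

It is likely to be too low. In this tissue, the segments richest in GFAP often show little or no collagen IV, even in healthy animals after pepsin. Her reconstruction would leave them out. If f is the fraction of surface missed, true coverage = (1 − f) × visible coverage + f × missed coverage. Hypothetically, missing 30% of the surface at 80% coverage, with the remainder at 30%, makes a true 45% read as 30%. Her groups need not lose equal amounts.

Question 2. How should she make the measurement?

First, and most importantly, she should label vessels independently and validate the label. It must survive processing, continue through GFAP-dense stretches, and preserve GFAP relative to conventionally fixed controls. A cold-perfused fluorescent dextran–acrylamide cast is worth trying. In mice it labels nearly all vessels, whereas tomato lectin can miss over a third of vessel area and fluorescent gelatin can reduce GFAP-positive area.

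Second, she should build the surface from that channel alone, since patching with GFAP ties the denominator to the measured signal.

Third, in pilots from both groups, she should compare the collagen-negative fraction of GFAP-rich and GFAP-poor segments at matched depth and caliber.

Fourth, she should fix one contact distance from the offset between the label and clearly apposed processes.

Fifth, she should calculate, per rat, 100 × surface within that distance of GFAP / total vessel surface.

Finally, she should repeat this on collagen-positive segments to estimate the bias.

Question 3. What limits her conclusions?

Evidence for the staining gaps is sparse and qualitative, and the label guidance comes from mice, so her pilot matters. Gaps do not establish missing basement membrane, because poor antibody access is a possible, untested explanation. Her practice sections support only description or results restricted to collagen-positive segments, with gaps noted in legends. Unchanged coverage also does not establish healthy endfeet. She can cross-check with electron microscopy and isolated-vessel immunoblots, remembering that the latter also reflect GFAP expression and attachment strength.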